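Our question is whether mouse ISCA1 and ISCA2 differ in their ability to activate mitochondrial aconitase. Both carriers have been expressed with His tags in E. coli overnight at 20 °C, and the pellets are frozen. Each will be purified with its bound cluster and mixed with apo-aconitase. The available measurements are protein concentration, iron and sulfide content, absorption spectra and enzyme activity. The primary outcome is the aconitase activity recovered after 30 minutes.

The comparison requires two soluble, properly loaded donors, so each protein's purification atmosphere will be chosen separately from that of the assay. ISCA2 purifies well anaerobically, whereas tagged ISCA1 can precipitate under those conditions and yet retain a nearly full, transferable [2Fe–2S] cluster in air. Preparing both in a glovebox could make a handling loss look like weak donor activity.

1. We will provisionally assign ISCA1 to cold purification in air and ISCA2 to the glovebox. Because the precipitation evidence concerns one construct and other groups' results are mixed, we will check both assignments by splitting a pellet of each between atmospheres with buffers held constant.
2. Each portion will undergo lysis, clarification, Ni-NTA capture and gel filtration. An aliquot must retain its cluster through gel filtration and freeze–thaw before the remainder follows. We will not strip and reload ISCA1, whose apo form is unstable.
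3. We will compare each protein's two UV-visible spectra first, adding resonance Raman or Mössbauer measurements where necessary. Air can alter cluster type or cysteine ligation in a protein that still appears loaded, so any clear difference will favor the anaerobic preparation.
4. Where spectra agree, the higher cluster yield will decide. Occupancy is the lesser of iron and sulfide per monomer, and moles of [2Fe–2S] equal moles of soluble monomer × occupancy / 2.
5. Where only aerobic material is usable, we will check its cluster type against whole-cell Mössbauer spectra from ⁵⁷Fe-labeled cultures with and without induction. This establishes only the form made in E. coli.
6. All transfers will run anaerobically with DTT, since fusing two [2Fe–2S] clusters into [4Fe–4S] requires electrons. Donors will be matched by cluster content and supply at least four irons per apo-aconitase.
7. We will report 30-minute activity as a percentage of that of chemically reconstituted aconitase, alongside a control without donor and each donor's occupancy and purification atmosphere.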